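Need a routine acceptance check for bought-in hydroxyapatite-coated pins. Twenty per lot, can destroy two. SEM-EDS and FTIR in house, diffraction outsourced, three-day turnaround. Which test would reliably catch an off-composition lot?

I'd use the outsourced diffraction on one pin per lot and hold the lot for the three days. A bad coating usually contains too much tricalcium phosphate, tetracalcium phosphate, calcium oxide or amorphous material. These can average out to a Ca/P near 1.67, so EDS can pass a bad lot, and its errors on a rough, curved pin can also fail a good one.

Pick two pins at random, send one, and keep the other for confirming a failure. Ask for phase fractions and crystallinity by the same method every time. Check first how much material the lab needs, since a small pin may yield only milligrams. Powder on a zero-background holder works well, while very thin coatings are better measured in place.

Agree limits with the supplier beforehand. For plasma-sprayed coatings, ISO 13779-2 is the usual basis, with crystallinity of at least 45%, and Part 3 gives the methods. Take the foreign phase limits from the current edition, and keep patterns from three good lots so that you can spot drift.

If you can't wait three days, FTIR is the better in-house screen. Use about 1 mg of coating in 200 mg of KBr, or ATR, and look for broadened phosphate bands or a weaker hydroxyl band near 3570 cm⁻¹ compared with a good lot. It can miss modest amounts of a second phase, so treat a pass as provisional. SEM-EDS is useful for coverage, cracks and foreign elements. If your specification demands an elemental Ca/P, send dissolved coating for ICP-OES.

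Do ask for the supplier's diffraction results with each lot, as consistent agreement with yours may justify testing less often.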